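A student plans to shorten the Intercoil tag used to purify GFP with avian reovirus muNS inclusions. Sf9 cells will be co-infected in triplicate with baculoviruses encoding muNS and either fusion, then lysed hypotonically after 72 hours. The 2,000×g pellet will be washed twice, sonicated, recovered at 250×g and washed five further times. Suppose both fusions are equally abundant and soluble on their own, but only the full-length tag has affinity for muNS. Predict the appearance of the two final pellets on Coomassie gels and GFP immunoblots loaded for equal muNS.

muNS forms dense inclusions that sediment at low speed, whereas soluble proteins remain in the supernatant unless they bind to them. GFP will therefore follow muNS through the purification only if its tag holds it there.

Abundant GFP could conceivably be trapped or stick nonspecifically, but GFP is highly soluble, and sonication and seven washes leave little opportunity for carryover. Even if each wash left a tenth of the free protein behind, a negligible amount would survive. Both fusions are also equally abundant and soluble, so any slight background would be shared and could not produce a strong difference between them.

On the Coomassie gel, both pellets should show an equally strong muNS band at about 70 kDa. The full-length tag sample should also show a clear fusion band at roughly 35 kDa, which will be missing from the shortened-tag sample. The GFP immunoblot should give a strong band for the full-length fusion and nothing, or only a faint trace, for the shortened one, reflecting its loss in the supernatants and washes.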